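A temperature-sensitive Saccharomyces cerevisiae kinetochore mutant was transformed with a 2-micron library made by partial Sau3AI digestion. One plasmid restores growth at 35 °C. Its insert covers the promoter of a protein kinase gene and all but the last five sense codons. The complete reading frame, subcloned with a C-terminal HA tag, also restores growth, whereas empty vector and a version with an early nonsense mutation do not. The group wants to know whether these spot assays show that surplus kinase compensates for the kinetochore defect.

The five missing codons matter because the stop codon went with them. Ribosomes must continue into the backbone until they meet another stop.

Call the normal kinase K. The library plasmid makes shortened K plus a vector tail, and the subclone makes K plus HA. Each differs from empty vector in two ways, supplying both more kinase and a changed terminus. The nonsense mutation removes both at once, and a blot would show only that protein is made. Thus dosage and terminal alteration predict all the same observations. Separating them requires extra copies with a normal end, which leads to this procedure.

1. Define the library product. Sequence both junctions, verify the start codon, and translate to the first vector stop. Record the lost and added residues, and regard the product as a mutant.

2. Supply K itself. Clone the complete, untagged gene from wild-type genomic DNA into the same vector, retaining its promoter and 3′ UTR. The conclusion rests chiefly on this construct.

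3. Spot it with the library plasmid, HA subclone and empty vector on shared plates, since medium can affect suppression. Similar rescue supports a dosage effect.

4. If K fails, freshly build the exact library variant and full-length K with an unrelated tail. Give them the same promoter and 3′ UTR as K so that only coding sequence varies.

5. If both work, suppression needs a changed terminus but no specific tail. If only the library variant works, test truncation and extension individually. If that variant fails, reconsider the remaining insert and its missing regulatory sequences.

6. Introduce a known kinase-dead substitution into a suppressing construct and the original plasmid. If rescue disappears while protein levels hold, catalysis is also required.

State which allele suppresses. These comparisons do not distinguish changes in stability, regulation or binding. The evidence is also too thin to say how often small terminal changes matter, and a slightly clipped hit can prove to be an ordinary dosage suppressor. Step 3 settles that for this kinase.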